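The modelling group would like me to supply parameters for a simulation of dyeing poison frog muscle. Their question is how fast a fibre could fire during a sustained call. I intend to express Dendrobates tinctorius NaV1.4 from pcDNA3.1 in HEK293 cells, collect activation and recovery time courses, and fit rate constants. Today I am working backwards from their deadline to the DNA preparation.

Those rate constants require a correct channel gene, and this one recombines during passage through E. coli. Buying a conventionally codon-optimized copy won't solve that, as it recombines too. A copy recoded to be as unlike the original DNA as possible is stable and yields working channels.

Why would that be? Optimization might keep or introduce repeats or hidden bacterial promoters. Alternatively, leaky transcription from the vector might make a product that harms the bacteria, and recoding might happen to reduce its translation. Neither explanation is established. Checking clones will reveal instability without telling me its cause, and my choice doesn't depend on the answer. I just shouldn't assume the fix carries over to other genes.

I'll take my reference directly from cDNA PCR products, then digest and fully sequence scaled-up clones grown normally and in a strain for unstable DNA at 30 °C. If neither condition preserves the gene while a same-backbone control stays intact, I'll order maximum synonymous divergence with supplier optimization disabled. I'll fit rates only after confirming stability and currents above those of mock-transfected cells.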